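A researcher on ageing might assume that a highly significant mortality curve settles whether a drug slows ageing or merely lowers baseline risk. Yet that verdict can change in another mouse cohort, probably because the fitted parameters trade off as husbandry shifts death times. Error bars cover only what was allowed to vary.

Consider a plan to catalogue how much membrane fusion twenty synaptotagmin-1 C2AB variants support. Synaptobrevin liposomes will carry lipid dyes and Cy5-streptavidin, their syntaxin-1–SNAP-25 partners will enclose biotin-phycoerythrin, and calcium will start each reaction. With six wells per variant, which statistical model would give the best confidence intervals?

No model can recover uncertainty from a factor that the design freezes. Here the wells are the mice, and the single probe layout is the cohort. This layout can give far stronger C2AB responses than its opposite, so the catalogue could credit variants with fusion they do not achieve. Simply repeating the experiment, useful with mice, would preserve the problem.

Lipid and content readouts can both change when the labels change sides. Divide each variant's wells between the planned layout and its reverse, using liposomes matched for size, protein and lipid concentration, and repeat with independent preparations. Calculate intervals for each layout separately. Where they disagree beyond preparation variability, publish both as signals, without averaging them into an extent of fusion.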